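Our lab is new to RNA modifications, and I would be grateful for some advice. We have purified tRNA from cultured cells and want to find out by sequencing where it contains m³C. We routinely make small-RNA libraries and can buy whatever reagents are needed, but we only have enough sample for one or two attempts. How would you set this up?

Build the experiment around ProtoScript II, which records m³C mainly as C-to-T changes. Much of the obvious reasoning points elsewhere, since HIV-1 RT is error-prone, RT-1306 was evolved to cross m¹A, and M-MuLV enzymes are expected to stall. Yet at m³C, ProtoScript II tends to stall less than HIV-1 RT and yield slightly more mismatches than either.

Rehearse on synthetic m³C RNA to spare your sample. Use the manufacturer's buffer, 1 mM dNTPs and 10 mM DTT for an hour at 42 °C. The ranking has limited support, so any rival you try deserves adequate magnesium. Judge each by mutated read-through reads over all reads reaching the site, counting stops.

Next, spike the standard into your tRNA and ligate the 3′ adapter. Reserve a third for untreated replicates, and expose the rest to AlkB D135S for two hours at 25 °C. Reverse transcribe as rehearsed, add 16 hours at 35 °C, and put the second adapter on the cDNA.

Shortlist cytidines with at least 20 reads and 20% mismatches that AlkB at least halves. Confirm unfamiliar sites independently.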